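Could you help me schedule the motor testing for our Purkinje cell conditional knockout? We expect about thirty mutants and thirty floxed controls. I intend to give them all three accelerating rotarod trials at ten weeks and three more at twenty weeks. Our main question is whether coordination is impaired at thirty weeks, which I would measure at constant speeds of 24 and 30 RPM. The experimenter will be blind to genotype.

The most useful change is to keep some mice off the rod until week thirty. Your six early trials are also lessons, and mutants may learn enough from them to match controls at both final speeds. An identical schedule does not cancel this, since the genotypes can profit unequally.

1. At weaning, randomise littermates within genotype and sex to early testing or none. Make the untested group large enough to answer your main question alone, even if that means dropping the early sessions.
2. Log every motor trial and the age at which it occurs.
3. At thirty weeks, run the constant speeds on everyone before any other motor task.
4. Inspect each trial and sex, then take the genotype comparison in naive mice as your primary result.
5. If you kept both groups, fit latency against genotype, experience and their interaction, allowing for repeated trials. A gap that shrinks with experience points to compensation, while normal performance in both groups supports preserved coordination.

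Evidence for such masking is limited, and the interaction will test it in your line. Label any null from the trained group as coming from experienced animals.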